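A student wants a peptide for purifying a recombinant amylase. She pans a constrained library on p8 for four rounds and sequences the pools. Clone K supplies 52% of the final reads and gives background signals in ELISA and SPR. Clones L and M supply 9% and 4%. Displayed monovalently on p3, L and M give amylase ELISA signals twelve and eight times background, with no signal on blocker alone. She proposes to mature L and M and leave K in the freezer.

Question 1. Is her choice of parents sound, and which observation decides it?

Yes, it is sound. L and M already give clear, target-dependent signals on monovalent p3, well above the working threshold of twice background. They can therefore enter affinity selection without the help of p8 avidity. K might be a fast grower or a very weak binder, but she does not need to settle that to make progress with two suitable parents.

Question 2. Under what circumstances would shelving K be a mistake?

It could be a mistake if all her hits bound at tens of micromolar or worse, none was detectable on p3, and K had enriched early. Repeated multivalent selection can favor binding that is too weak for ELISA or SPR, and a poor starting affinity does not rule out a large improvement. She would then keep K provisionally, examine it by competition and mutational selection with a no-target control, and vary its untouched loops on p8 before trying p3. Support for that route is limited, and its purpose is to obtain parents that work on p3. She already has those.

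Question 3. How should she carry out the maturation?

She should build p3 libraries directly from L and M, keeping the cysteines fixed. She can softly randomize the binding loops with mixtures containing 70% of the parental nucleotide and 10% of each other nucleotide, which changes each residue about half the time. Next she should pan with progressively less amylase, monitoring background in wells without target. She should then sequence the pools and retain enriched clones whose ELISA signals exceed twice background. Finally, she should measure several descendants and both parents as folded synthetic peptides by SPR. That last step provides the ranking, because nearly equal ELISA signals can come from peptides with very different Kd values.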